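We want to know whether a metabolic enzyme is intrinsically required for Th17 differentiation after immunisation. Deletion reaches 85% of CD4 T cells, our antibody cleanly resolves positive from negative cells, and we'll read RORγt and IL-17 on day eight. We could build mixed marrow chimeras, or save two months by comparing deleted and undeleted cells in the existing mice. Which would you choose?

Most people would worry about misclassifying cells, but your clean stain takes care of that.

What concerns me is that the cells being compared help to create each other's conditions. If differentiation is amplified by something the responders secrete, crippling most of them can drag down the healthy remainder. Th17 cells make IL-21, which can reinforce their development, and only 15% of your cells would be sure to make it normally. Both groups might falter, leading you to dismiss a real intrinsic role. This can happen with Th2 cells, probably through lack of IL-4. It is less certain for Th17 cells, where IL-6 from other sources may suffice. Comparing your undeleted cells with those of separate immunised controls would tell you.

For a single deciding experiment, I would build the chimeras, because matching poor responses in the existing mice could not exclude a need for the enzyme within the cell. Give irradiated CD45.1 hosts half CD45.1/CD45.2 control and half CD45.2 mutant marrow, for nearly 60% competent cells. Wait at least eight weeks, immunise, and compare enzyme-negative mutant cells with control donor cells mouse by mouse. Verify that the latter respond about as well as in control-only chimeras, and reduce the mutant share if they don't.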